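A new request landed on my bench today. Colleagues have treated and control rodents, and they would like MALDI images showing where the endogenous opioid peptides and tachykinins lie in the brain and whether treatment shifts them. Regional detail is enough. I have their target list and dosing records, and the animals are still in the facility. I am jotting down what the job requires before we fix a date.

Each pixel in an ion image records the molecules left at that spot when the matrix dried. Before then, peptidases have had the time from death to freezing, and probably a second opportunity during thaw-mounting and preparation. What I see is therefore the original distribution after uneven digestion. Even with freezing started a minute after death, enkephalins can persist in the globus pallidus while almost disappearing from the caudate-putamen.

So quick hands will not be enough. The decision that matters is to heat first and freeze afterward, and I have to arrange that before anyone collects tissue.

On the day, I need the conductive stabilizer already holding 95 °C. I take out the brain in one piece, load it fresh, and pump down the holder so that heat transfers well. I choose the structure-preserving setting for fresh tissue to limit squashing. Heating must begin within sixty seconds of decapitation, at the same mark for every animal. Thicker brains take longer to heat through, so I leave the programmed duration alone. Afterward I freeze the brain and bank it at −80 °C. For the images, root-mean-square normalization will do.

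I can hope for about two to six times the signal for many intact targets, and a chance of seeing nociceptin. I should warn my colleagues about mild flattening, dryness and small gaps, none of which should matter at 150 µm. Delicate histology would need its own test.

Those gains are only a rough guide from sparse evidence, and I do not know how much colder freezing would narrow the gap. I will run a pilot against our own snap-freezing routine and work out dynorphin A(2–8) divided by dynorphin A(1–8), region by region. If the numerator drops while the denominator climbs, I am preserving peptide and can book the main collection.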